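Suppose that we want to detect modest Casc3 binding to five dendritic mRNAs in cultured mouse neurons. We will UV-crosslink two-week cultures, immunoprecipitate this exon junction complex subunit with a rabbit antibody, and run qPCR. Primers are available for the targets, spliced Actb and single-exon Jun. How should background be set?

Small effects must here be judged against a baseline that is easily presumed inert. An active baseline consumes the range in which they could appear. In optogenetic maze tests, light alone can erase control mice's preference for novelty, possibly by distraction, leaving no deficit to detect.

Jun invites that presumption because it is never spliced. If Casc3 binds it, modestly bound targets could seem unbound.

In human cells, intronless RNAs as a class crosslink to Casc3 and eIF4A3 above control. Laboratories disagree over individual transcripts, and in mouse neurons this remains a suspicion. Therefore divide each amplicon's percent input by its own recovery with an equal amount of rabbit IgG. Include Jun as a test transcript, accepting it as negative only if recovery is near IgG and unchanged by confirmed Casc3 depletion.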